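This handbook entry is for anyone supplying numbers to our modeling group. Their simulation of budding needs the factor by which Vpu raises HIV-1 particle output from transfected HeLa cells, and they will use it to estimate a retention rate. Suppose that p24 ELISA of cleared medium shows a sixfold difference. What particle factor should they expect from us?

Sixfold describes supernatant antigen, including free p24. Pellets can differ about 20-fold, but results vary between labs, so check ours.

1. Pellet equal volumes and assay input, pellet and remainder in matched buffer, so that the readings are comparable.
2. Confirm that the amounts balance, because lost material distorts ratios.
3. Compare total production using cell-associated p24, because uneven transfection shifts both ratios.
4. Calculate 6 × f(with Vpu) / f(without Vpu), where f is pellet/input, since the factor could rise or fall.
5. Give the modelers both ratios with recovery.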